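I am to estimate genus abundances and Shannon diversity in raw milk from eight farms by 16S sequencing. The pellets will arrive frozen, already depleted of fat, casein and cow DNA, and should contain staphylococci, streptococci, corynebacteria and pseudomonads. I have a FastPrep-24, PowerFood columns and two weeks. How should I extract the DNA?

Cow DNA is the obvious worry, but depletion deals with that upstream. What concerns me is asking one procedure to open very differently built objects. Those that stay shut contribute nothing, so they seem rarer than they are. Biofilm microscopy has a similar difficulty: clusters can stain as hollow shells, probably through poor dye entry, and their biomass is underestimated.

My hidden material would be DNA inside unbroken cells. Even vigorous beating can give smaller Staphylococcus and Streptococcus shares and lower diversity than enzymes followed by beating, probably because some walls withstand it. Amplicon yield wouldn't warn me.

So I will resuspend each pellet in 450 µL Solution MBL with lysozyme and 100 U mutanolysin for 30 minutes at 37 °C. Next come 10 µL proteinase K at 12.5 mg/mL for 30 minutes at 55 °C, ten minutes at 70 °C, beads and column. Reports conflict, so replicate portions without enzymes will test the benefit. Nor will I assume that harsher is better. I will compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s on a whole-cell mock of all four groups, and adopt whichever best recovers its known proportions.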